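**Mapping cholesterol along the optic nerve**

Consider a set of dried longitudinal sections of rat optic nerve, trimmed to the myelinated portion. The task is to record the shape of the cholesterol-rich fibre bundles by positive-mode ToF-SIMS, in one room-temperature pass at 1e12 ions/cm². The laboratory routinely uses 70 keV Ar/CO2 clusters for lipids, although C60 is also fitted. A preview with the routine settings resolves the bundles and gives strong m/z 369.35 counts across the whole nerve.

A beam chosen for low fragmentation can disappoint when signal is scarce, because counts also depend on how much material is ejected and ionised. In dried brain imaged this way, Ar/CO2 gives less cholesterol signal than 40 keV C60 and can leave grey matter nearly blank. Work on grey matter therefore starts with water clusters and a comparison on spare tissue.

These specimens consist of white matter, and the preview already shows adequate signal and detail everywhere. There is no weak region to recover, so the routine beam is appropriate. Proceed as follows.

1. Mount the sections flat and photograph them, so that each ion image can be matched to the tissue outline.

2. Select positive mode, calibrate the mass scale, and set a window around [M+H−H2O]+ at m/z 369.35.

3. Keep the preview's focus and cluster size. If the size must be reset, divide beam energy by the product of target energy per mass and mean constituent mass. At 70,000 eV, 0.35 eV/u and about 40 u, this gives roughly 5,000 constituents.

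4. Measure the beam current and set the acquisition time to deliver 1e12 ions/cm². Equal doses keep the images comparable.

5. Scan each section once, using tissue that was not exposed during the preview.

6. Select about five areas per section and average their yields, calculated as counts/(dose × area). Record these values to help reveal drift during the session.

7. Overlay each map on its photograph, confirm that cholesterol appears throughout the nerve, and trace the bundles.

The resulting maps answer the question about shape. Any later claim about concentration would need independent measurements, since the surrounding matrix also affects brightness.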